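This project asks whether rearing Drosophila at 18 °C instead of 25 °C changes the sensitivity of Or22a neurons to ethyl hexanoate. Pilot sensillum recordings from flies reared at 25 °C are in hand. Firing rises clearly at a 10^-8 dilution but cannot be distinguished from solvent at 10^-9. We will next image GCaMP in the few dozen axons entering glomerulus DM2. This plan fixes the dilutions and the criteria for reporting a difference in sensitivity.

Imaging will cover 10^-11 through 10^-7. Stopping at the electrode threshold could exclude real responses, because a glomerulus sums increments across dozens of axons that are individually buried in spontaneous firing.

We will predict detectability at 10^-9 as d′ = Δr√N/σ. Here Δr is a rate increase consistent with the pilot confidence interval and dose curve, N is the labeled axon count, and σ is the between-trial standard deviation of firing rate. Correlated activity and optical noise make this a best case. Because no general threshold shift is established, we will locate the threshold on our own olfactometer.

ΔF/F will be taken from DM2 as a single region and averaged within flies. Detection will require a concentration-dependent signal above solvent.

A sensitivity claim will additionally require spike dose-response curves at both temperatures. Cool rearing can enlarge terminal signals without detectably altering firing, so neither an imaging difference nor its absence will decide the question. Disagreement will prompt examination of synapse number, presynaptic inhibition and terminal calcium regulation.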